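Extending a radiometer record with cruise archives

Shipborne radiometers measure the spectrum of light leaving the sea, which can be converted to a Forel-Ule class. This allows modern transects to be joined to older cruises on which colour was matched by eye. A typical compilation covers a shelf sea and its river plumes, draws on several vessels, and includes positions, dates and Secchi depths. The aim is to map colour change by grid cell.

The conversion can return all 21 classes, but a ship's observer could report only those in the box. Some vessels may have carried the Forel standards (1-11) without the Ule standards (12-21), leaving no note of it. Subtracting old values from new then paints false browning over the plumes. The old numbers look valid and may still correlate with Secchi depth, so the following audit should precede outlier screening.

1. Resolve any separate numbering of Ule standards, and mark remaining values outside 1-21 as missing.
2. Group records that shared equipment, usually by vessel. Plot yearly class counts, and tabulate the maximum and the proportions blank, at 11, and at 12 or above.
3. Repeat for turbid stations, where the decisive evidence lies. Begin with Secchi depths no greater than 2 m, adjusting to where the full-scale data commonly reach 12. Low classes offshore reveal nothing, and green blooms can also stay below 12.
4. Calculate the expected Ule count for each vessel and year as n × p. Here n is the number of turbid stations and p is the fraction of comparable full-scale observations reaching 12. A count near zero against a large expectation indicates a probable cap, whether or not a cruise report confirms it. Surplus blanks or elevens reinforce the inference.
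5. Identify when each vessel began reporting Ule classes consistently. One early cruise with brown readings does not establish adoption.
6. Omit capped periods in full, since keeping only their clear stations biases the baseline. Where too little survives, map Secchi trends, noting that whole-metre readings may conceal change within plumes.

The size of this bias has not been measured, so verify the diagnosis locally by matching periods on location, season and Secchi depth. An upper limit that lifts along a vessel's entire route, with transparency unchanged, implicates equipment. Present the map both before and after exclusion.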